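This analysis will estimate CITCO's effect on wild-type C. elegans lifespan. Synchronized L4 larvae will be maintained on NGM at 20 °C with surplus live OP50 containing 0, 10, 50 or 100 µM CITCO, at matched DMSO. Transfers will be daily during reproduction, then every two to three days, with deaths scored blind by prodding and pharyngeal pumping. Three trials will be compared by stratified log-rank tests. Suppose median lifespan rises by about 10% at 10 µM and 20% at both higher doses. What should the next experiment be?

A gain of about 10% at 10 µM and 20% at both 50 and 100 µM, if consistent across the three trials, will be read as a dose-dependent extension that levels off by 50 µM. The plateau could reflect either a saturated response or limited solubility, and in both cases 50 µM is the sensible working dose. Matched DMSO and blind scoring exclude solvent and observer effects.

Because CITCO is delivered in the food, we considered whether it could slow OP50 growth and so restrict the worms' diet. For that to explain the result, food would have to become limiting. Here bacteria are supplied in surplus and renewed at every transfer, daily during the period of heaviest feeding, so even slower growth would leave more than the worms can eat. There is also little reason to expect a lipophilic nuclear receptor ligand to inhibit E. coli strongly at these concentrations. Food shortage is therefore an unlikely explanation and does not alter the reading.

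The useful question is then which worm pathway the extension requires. CITCO is an agonist of the human constitutive androstane receptor, whose closest C. elegans relatives are NHR-8, DAF-12 and NHR-48. NHR-8 is the leading candidate because it regulates xenobiotic defence, although CITCO need not bind the worm proteins. Loss of the benefit in a mutant would show that the receptor is required, without proving direct binding, while a retained gain of about 20% would show that it is individually dispensable. Since mutants can differ in baseline lifespan, each will be compared with its own vehicle control, and dependence will be judged by the genotype-by-treatment interaction in a Cox model stratified by trial.

The next experiment should be the same lifespan assay with 50 µM CITCO versus DMSO in nhr-8, daf-12 and nhr-48 loss-of-function mutants, run alongside wild type.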